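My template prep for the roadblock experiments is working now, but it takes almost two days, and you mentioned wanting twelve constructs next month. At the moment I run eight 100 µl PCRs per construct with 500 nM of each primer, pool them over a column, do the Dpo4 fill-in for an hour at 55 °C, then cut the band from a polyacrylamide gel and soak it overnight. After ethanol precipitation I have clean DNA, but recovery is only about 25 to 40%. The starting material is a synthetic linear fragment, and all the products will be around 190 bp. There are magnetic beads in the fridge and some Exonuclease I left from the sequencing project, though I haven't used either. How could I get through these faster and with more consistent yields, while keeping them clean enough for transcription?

I would replace the gel, soak and precipitation with bead cleanup, which should make this a one-day prep with recovery often around 70 to 90%. First check that the fridge beads are SPRI beads, such as AMPure, rather than streptavidin.

Keep the PCR, column and fill-in, then add 1.5 volumes of room-temperature beads. Bind for five to ten minutes, wash twice with fresh 80% ethanol, dry briefly and elute in 30 to 50 µl of RNase-free 10 mM Tris, pH 8. If short products remain, try 1.2 volumes, saving the supernatant.

Use Exo I only if primers persist, for about 30 minutes at 37 °C on purified DNA, followed by another cleanup. Don't add it straight to the fill-in, because Dpo4 remains active at 37 °C and can turn leftover primers into dimers that Exo I cannot remove.

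Try one construct first, splitting it between beads and your current method, and compare them by gel and by transcription. Include a denaturing gel, since beads won't remove incompletely filled strands. Keep gel purification for constructs with side products near 190 bp.

If they match, better recovery should let you drop to three or four PCRs per construct, so all twelve fit on one plate. Testing 250 nM primers is also worthwhile, as it leaves less to remove.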